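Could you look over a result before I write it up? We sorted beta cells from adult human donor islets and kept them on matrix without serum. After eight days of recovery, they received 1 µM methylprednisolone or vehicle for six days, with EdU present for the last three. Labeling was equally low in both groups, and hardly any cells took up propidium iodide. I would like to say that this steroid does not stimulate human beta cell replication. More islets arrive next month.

For now, write "no increase when started on day 8; inconclusive." Purified adult rat beta cells in serum-free culture respond when dosed by day 3, yet can be alive and unresponsive by day 6. That window has not been established for human cells, so test it.

Split each new preparation between day 1 and day 8 starts. Give both six days of treatment, renewed every three days, with EdU for the final 72 hours and age-matched vehicle wells. If only the early arm responds, timing matters. If neither does, check dose, glucose and EdU detection.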